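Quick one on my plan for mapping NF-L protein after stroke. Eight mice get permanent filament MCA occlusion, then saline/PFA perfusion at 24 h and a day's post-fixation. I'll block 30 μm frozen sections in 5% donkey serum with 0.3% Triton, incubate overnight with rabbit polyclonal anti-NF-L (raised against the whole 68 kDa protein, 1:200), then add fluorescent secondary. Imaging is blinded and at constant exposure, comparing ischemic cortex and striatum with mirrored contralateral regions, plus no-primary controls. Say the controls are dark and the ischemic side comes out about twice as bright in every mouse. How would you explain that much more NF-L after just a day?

Reading brightness as protein abundance works best in intact tissue, where the antigen has the same form and accessibility in every region compared. A 24-hour infarct lacks that property. Calcium entry activates calpains, which cleave NF-L and dismantle tightly packed filaments. A polyclonal antibody against the whole protein can recognize many of the fragments, which fixation retains, and disassembly exposes previously buried epitopes. This could plausibly double the signal even while intact NF-L falls.

New synthesis is a poor competitor, because NF-L is a large, slowly renewed pool and translation is severely suppressed in the ischemic core. Interrupted transport can concentrate it in axonal swellings, but would hardly double it across a territory. Dark no-primary controls exclude autofluorescence and secondary binding to leaked mouse IgG, but cannot reveal which form of NF-L the primary binds.

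The likeliest explanation is therefore increased immunoreactivity of degraded, disassembled NF-L, which marks axonal injury without showing that more protein is present. To check, immunoblot unfixed ischemic and contralateral tissue from additional mice with the same antibody, normalizing to total protein. The expected result is a weaker 68 kDa band with more low-molecular-weight fragments on the ischemic side.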